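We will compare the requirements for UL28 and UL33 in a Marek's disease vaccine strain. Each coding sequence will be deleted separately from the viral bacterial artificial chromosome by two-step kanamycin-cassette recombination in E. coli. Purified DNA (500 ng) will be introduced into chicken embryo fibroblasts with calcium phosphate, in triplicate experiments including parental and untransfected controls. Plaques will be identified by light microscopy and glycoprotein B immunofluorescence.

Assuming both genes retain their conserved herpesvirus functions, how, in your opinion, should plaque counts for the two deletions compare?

UL28 and UL33 work with UL15 in the terminase that cleaves and packages viral DNA. Without either, a transfected cell can replicate the genome and make late proteins and capsids, but it cannot fill those capsids. UL33 is the smaller partner, but it is no more dispensable.

One concern is that Marek's disease virus spreads from cell to cell and might therefore bypass packaging. However, that route still needs DNA-filled capsids to deliver genomes to the next nucleus. A plaque of tens to hundreds of cells requires several rounds of spread, at very roughly a day each, and both mutants fail at the first. Purified DNA brings no terminase protein to support even one round.

I also considered whether staining could create apparent plaques. Your 500 ng is roughly 2.5 billion genomes, but delivery is inefficient, so the parent might yield tens to a few hundred plaques. The mutants should enter a similar number of cells, some of which may express glycoprotein B. Even if these divided once or twice, they would give only two to four positive cells, well short of a parental plaque.

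Finally, the deletions could disturb neighbouring genes, particularly since UL28 lies immediately upstream of the glycoprotein B gene. That could make single cells stain differently between mutants, but it cannot reduce spread below zero, and light microscopy provides an independent check. It matters for assigning the defect formally to each protein, which would take complementation.

I expect the counts to be the same: no plaques for either deletion, while the parent forms plaques within about a week and untransfected cells remain negative. Score any isolated glycoprotein B-positive cells separately, as evidence of transfection without spread.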